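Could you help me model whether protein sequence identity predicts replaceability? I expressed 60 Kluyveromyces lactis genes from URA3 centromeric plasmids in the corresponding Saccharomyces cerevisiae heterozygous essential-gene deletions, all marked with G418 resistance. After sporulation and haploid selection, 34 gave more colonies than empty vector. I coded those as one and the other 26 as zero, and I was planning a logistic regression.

Dissect tetrads for the 26 zeros before fitting anything. Selection plating may lose around a third of genuine replacements, including partial ones, so your regression could end up predicting detectability.

Grow the spores nonselectively for a week, collecting about fifteen plasmid-bearing wild types per construct. Recode a gene as one when G418-resistant, Ura+, 5-FOA-sensitive spores recur, even as small third colonies. Keep zero only when none appear, the native gene rescues and empty vector does not. Failed controls mean unresolved.

Evidence is limited and differs between labs, so check how many labels change, then fit.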